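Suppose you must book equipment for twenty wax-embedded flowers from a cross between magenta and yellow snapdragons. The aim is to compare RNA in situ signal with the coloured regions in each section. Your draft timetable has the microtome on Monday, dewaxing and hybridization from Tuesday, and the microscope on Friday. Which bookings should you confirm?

**1. What could Friday's microscope session miss?**

It could miss the pigment. Limited evidence shows that snapdragon magenta and yellow, though water-soluble, can persist in wax sections and then disappear during dewaxing and subsequent processing.

**2. What work should you add?**

Inspect the slides while they are still waxed, and photograph any colour, logging each section's identity. These images will guide you to the pigmented regions once the signal develops.

**3. How does the timetable change?**

Reserve the microscope twice, after sectioning and after signal development. Start dewaxing only when the first session is finished.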